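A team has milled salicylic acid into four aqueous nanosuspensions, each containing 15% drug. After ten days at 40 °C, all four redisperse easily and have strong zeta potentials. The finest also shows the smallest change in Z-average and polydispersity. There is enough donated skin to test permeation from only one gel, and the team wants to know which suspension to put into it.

**How do these size readings arise?**
They come from the prevailing nanoparticles in a diluted sample. Sparse micron-sized needles can settle or escape sampling while every listed test looks acceptable.

**Should the finest suspension go into the gel?**
That is undecided. Finer particles dissolve more readily and feed larger crystals, especially when warm, so it may be the most vulnerable.

**What must precede the permeation work?**
Examine fresh and stored samples, redispersed but undiluted, by optical microscopy at 200× and 500×. Reject batches with needles longer than 2 µm, choose among the rest, and check again in the gel.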